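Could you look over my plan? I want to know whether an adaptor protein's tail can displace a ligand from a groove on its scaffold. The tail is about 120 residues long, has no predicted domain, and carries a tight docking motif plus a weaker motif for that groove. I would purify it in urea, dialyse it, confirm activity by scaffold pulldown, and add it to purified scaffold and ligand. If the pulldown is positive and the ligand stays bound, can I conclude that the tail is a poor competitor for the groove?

No, because the pulldown could pass a preparation whose weaker motif barely works. This happens with His-TAT-NOS1AP[400–506]. Material from a denaturing protocol competes for the nNOS PDZ pocket about thirtyfold more weakly than native material, yet binds only about threefold more weakly in a no-wash pulldown. Lost local structure is probably responsible, although the difference belongs to the whole protocol. Your tail may behave differently, but you need to check before interpreting a negative result.

1. Purify the tail natively with lysozyme-based lysis. Copy a working protocol before changing any of its parts.
2. Choose a fluorescent peptide probe for the groove. Titrate your scaffold batch against it by fluorescence polarization to obtain the probe's dissociation constant, Kd.
3. Hold probe and scaffold constant and titrate in the tail, using its measured soluble concentration. Include probe-only and no-tail controls.
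4. Fit the competition constant, Kc, with a competitive binding model that uses this Kd and the total concentrations. A Kc above the tail's overall dissociation constant does not by itself indicate damage.
5. If you need urea for the main supply, keep a small native batch of the same construct as the reference. Confirm the urea product's intact mass, and compare the two Kc values in the same assay. Use the urea product only if it competes comparably.
6. If you want to test denaturation itself, split a native batch, denature one half and mock-treat the other. Return both to the same buffer and compare competition at matched soluble concentrations.

If even native material competes poorly, you have much better grounds for your conclusion under these conditions. If only the urea product does, the weakness belongs to that preparation. Run the ligand experiment with native protein, and let groove occupancy decide which batches you use.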